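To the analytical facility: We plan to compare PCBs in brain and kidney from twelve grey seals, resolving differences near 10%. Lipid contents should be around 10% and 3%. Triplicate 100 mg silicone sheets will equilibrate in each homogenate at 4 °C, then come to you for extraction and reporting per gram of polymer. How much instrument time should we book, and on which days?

Reply: The booking depends on an assumption in your reporting unit, that everything we recover belongs to one compartment. If another contributes and is absent from the blanks, the figure will be too high, however many replicates you run. Fermentation researchers overestimate bacterial acid production for this reason when their test food brings in acids that the water control lacks.

Your sheets will bring in absorbed lipid and the PCBs dissolved in it. Uptake is organ-specific and cannot be scaled from your lipid percentages. Although the evidence is limited, expect about 0.3 mg per sheet in brain and double that in kidney. This would tilt the kidney-to-brain ratio upward by some 7%, most of the difference you seek.

Besides 72 chromatography runs plus blanks, please book two microbalance sessions. Before exposure, we will weigh every numbered, cleaned, dry sheet. Before extraction, we will wipe, water-rinse, dry and reweigh it, with procedural blanks to gauge weighing noise. We will then divide each concentration by (1 + Kf), where f is that sheet's fractional gain and K the congener's lipid/silicone partition coefficient, or 23 where none is available.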